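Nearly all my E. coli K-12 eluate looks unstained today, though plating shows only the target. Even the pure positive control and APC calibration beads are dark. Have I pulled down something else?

Probably not. APC calibration beads fluoresce without any staining, so dark beads point to the cytometer, and your plates suggest the capture worked.

The likeliest cause is a red laser that is off, still warming up or failing. Check that it is enabled, restart if necessary, and run the daily QC. Next, make sure today's template has the correct APC detector and usual voltage, with compensation off, and that nobody has swapped the filter, typically around 660/20. The other possibility is incorrect laser delay, often from unstable flow. Check the sheath tank seal, purge bubbles, prime and repeat the delay calibration.

To separate these quickly, run fresh multicolour beads and look at every red laser channel. If only APC is dark, suspect its detector, filter or settings. If all are dark while the blue laser channels are normal, suspect the laser or its timing. Signal returning with a wider window extension points to timing. If everything looks normal in your template, replace your APC beads and conjugate, as both may have been stored badly.

Meanwhile, keep the eluate cold and dark, and rerun it once the beads and positive control look right. If you need an engineer, borrow another cytometer or fix an aliquot in 1 to 2% formaldehyde for 20 minutes, wash and refrigerate it for tomorrow.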